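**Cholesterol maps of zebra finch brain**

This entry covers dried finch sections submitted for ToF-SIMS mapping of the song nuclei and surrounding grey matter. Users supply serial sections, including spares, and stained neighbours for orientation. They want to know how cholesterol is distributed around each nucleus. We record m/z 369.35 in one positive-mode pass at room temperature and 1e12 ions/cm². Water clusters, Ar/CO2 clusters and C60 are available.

1. Begin with water clusters, because they aid ionisation and reveal grey-matter cholesterol.
2. Do not select Ar/CO2 merely for gentleness. Ejection and ionisation also govern counts, so expect 70 keV Ar/CO2 to trail 40 keV C60.
3. Compare beams on spares at equal dose, since rankings may differ in finch. Average counts/(dose × area) over about five areas each of grey and white matter.
4. Repeat nearly blank grey matter with water before reporting depletion, because both Ar/CO2 and, in some labs, C60 can miss cholesterol there.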